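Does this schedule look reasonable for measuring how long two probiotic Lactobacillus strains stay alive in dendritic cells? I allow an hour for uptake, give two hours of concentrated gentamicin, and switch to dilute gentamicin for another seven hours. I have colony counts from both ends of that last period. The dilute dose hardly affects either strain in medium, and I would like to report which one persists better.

Repeat it without the dilute gentamicin. Cells drink in the drug, so a dose that looks harmless in medium may lower intracellular counts and make the more sensitive strain seem less persistent. After the short kill, wash three times, take your baseline, and continue in completely antibiotic-free medium. Plate supernatants after washing, midway, and before harvest, checking that their counts per well stay far below the lysate counts. Then divide final by baseline lysate counts. The effect's size in your system is uncertain, so measure it with parallel gentamicin wells.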